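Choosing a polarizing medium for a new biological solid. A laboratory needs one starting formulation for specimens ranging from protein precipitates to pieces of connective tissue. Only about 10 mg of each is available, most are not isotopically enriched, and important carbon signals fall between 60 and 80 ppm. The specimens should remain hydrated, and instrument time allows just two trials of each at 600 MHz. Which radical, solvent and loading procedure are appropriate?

Start with 10 mM AsymPol-POK in carbon-13-depleted d8-glycerol, D2O and H2O (60:30:10 by volume). This radical polarizes quickly at 600 MHz, and depletion suppresses glycerol signals near 63 and 73 ppm. AMUPol is a good substitute.

- Mince tissue or pellet precipitates, then blot without drying.
- Mix in 10–15 µL, equilibrate cold for 15–30 minutes, and centrifuge everything into a 3.2 mm sapphire rotor. Plug and freeze promptly.
- Near 100 K, judge specimen signal per square root of time, and run one solvent blank.

For the second trial, use 20 mM and finer mincing if polarization is weak, or 5 mM if signals decay too quickly. If dense tissue gives nearly the same signal with microwaves on and off, the radical may not be soaking in, so try grinding it cold in the solution for that trial. If depleted glycerol is unavailable, use 10% d6-DMSO in the same water mixture, accepting poorer glass formation and a peak near 40 ppm.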